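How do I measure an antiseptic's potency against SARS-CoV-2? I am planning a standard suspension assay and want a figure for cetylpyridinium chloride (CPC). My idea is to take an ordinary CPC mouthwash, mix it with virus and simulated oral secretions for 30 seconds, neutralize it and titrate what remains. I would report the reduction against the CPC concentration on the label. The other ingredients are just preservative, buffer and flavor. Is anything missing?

You are missing CPC on its own. A mouthwash result belongs to the whole mixture, and supposedly inactive ingredients can take activity away.

In particular, the common preservative benzoate makes CPC less effective against SARS-CoV-2. In your kind of assay, expect more than 5 log10 from plain 0.07% CPC, but only around 3 from a rinse with 0.07–0.1% CPC, 0.1% sodium benzoate and citrate. You could end up reporting that CPC fails the 4 log10 standard when it comfortably passes. Benzoate probably binds CPC and leaves less free surfactant to attack the envelope, though that explanation is unproven.

Here is how to get the figure you want.

1. Dissolve CPC at the label concentration, with none of the other ingredients. This step makes the biggest difference to your answer.
2. Make further portions, each containing that same CPC concentration and one suspect excipient at its product level. Do benzoate first if it is listed. Adding everything together would not reveal which ingredient matters.
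3. Bring the solutions to the mouthwash's pH, so that acidity cannot be mistaken for an ingredient effect.
4. Test them beside the mouthwash with identical soil load and contact time, including untreated virus and the usual neutralization and cell toxicity controls.
5. Subtract each treated log10 titer from the control log10 titer. An addition that reproducibly makes this reduction smaller than that of plain CPC is an antagonist.
6. Look for pairs in which neither solution leaves detectable virus. Mild suppression could be hidden there, so repeat those pairs more dilute or with less contact time.

Some CPC rinses exceed 5 log10, so yours may lose nothing measurable, but the bottle alone cannot tell you that. Report the plain solution's value as CPC's potency, and list the mouthwash's value separately under the formulation's name.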